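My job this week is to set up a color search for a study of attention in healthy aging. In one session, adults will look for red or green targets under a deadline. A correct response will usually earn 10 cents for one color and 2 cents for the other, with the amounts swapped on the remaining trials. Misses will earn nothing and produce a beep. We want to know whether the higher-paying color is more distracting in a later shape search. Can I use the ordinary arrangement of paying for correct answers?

Every correct response here earns money. Even the poorer outcome pays 2 cents, against nothing for a miss, so finding the target is always the participant's best move.

I would have to think harder if correct responses to one color usually lost money. Skipping that color would then pay better than finding it, and I might be tempted to fine misses heavily to keep people working. Such a fine would make attention to the supposedly punished color worthwhile, which changes what the experiment measures. My design has no such conflict. I intend to reward attention to both colors by different amounts, and the payoffs do exactly that.

I will counterbalance which color pays more, present the two equally often in random order, and keep the beep. In the unrewarded shape search, I will subtract response time with the low-value distractor from response time with the high-value one. Both will have been targets, so that comparison suits our question. I am going ahead with ordinary payment for correct answers.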